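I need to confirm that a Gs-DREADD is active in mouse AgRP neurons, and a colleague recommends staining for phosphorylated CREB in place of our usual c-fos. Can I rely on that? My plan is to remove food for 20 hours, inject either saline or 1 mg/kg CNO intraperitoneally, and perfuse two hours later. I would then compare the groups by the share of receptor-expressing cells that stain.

The 20-hour fast is what catches my eye. It raises phosphorylated CREB (pCREB) in AgRP neurons by itself, so your saline group would already be stimulated, and the receptor's contribution could be hidden. Leave the food in, and use fasted tissue only as a separate positive control.

In fed mice, with your cells, dose and timing, you can rely on Gs-DREADD activation to raise pCREB. Your usual stain would mislead you: c-fos does not rise detectably, even though the receptor drives feeding for days. Strong c-fos is what a Gq-DREADD gives, without a detectable pCREB response. I would be less confident after a change of cell type, construct or schedule, and would then try both markers afresh.

Start with roughly three expressing mice per treatment, staining neighbouring sections for each marker beside known positives. Calculate each mouse's percentage of receptor-positive cells with pCREB, and set the cohort size from the group difference and the variation among mice. Add reporter-only animals given CNO.

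Take your colleague's advice, cancel the fast, and keep mice in the analysis whether or not they show c-fos.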